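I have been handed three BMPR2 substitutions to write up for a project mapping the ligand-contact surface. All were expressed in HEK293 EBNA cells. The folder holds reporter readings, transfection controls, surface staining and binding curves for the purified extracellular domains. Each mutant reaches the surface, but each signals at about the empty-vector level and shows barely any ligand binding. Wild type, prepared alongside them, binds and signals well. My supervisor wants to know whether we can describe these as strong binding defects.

A hurried verdict of "inconclusive, wrong cells" would undersell these data. I would distrust this host if I were about to call a variant normal. Production cells can make a defective receptor look healthy in both signalling and surface staining, perhaps by helping it fold, and I would then want confirmation in endothelial cells and another non-production line.

But all three mutants have failed, so there is no reassuring result that could be hiding anything. Strong binding defects show up perfectly well in these cells, and the purified domains give me direct evidence.

I will do the standard workup. I will divide reporter readings by their transfection controls, calculate (mutant − empty vector)/(wild type − empty vector), and check that the replicates agree. Beside those values I will plot surface levels and binding at matched protein concentrations. Then I can describe all three as strongly binding-defective despite reaching the surface. Whether each residue touches the ligand directly is a separate structural question, but this conclusion needs no new cell line.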